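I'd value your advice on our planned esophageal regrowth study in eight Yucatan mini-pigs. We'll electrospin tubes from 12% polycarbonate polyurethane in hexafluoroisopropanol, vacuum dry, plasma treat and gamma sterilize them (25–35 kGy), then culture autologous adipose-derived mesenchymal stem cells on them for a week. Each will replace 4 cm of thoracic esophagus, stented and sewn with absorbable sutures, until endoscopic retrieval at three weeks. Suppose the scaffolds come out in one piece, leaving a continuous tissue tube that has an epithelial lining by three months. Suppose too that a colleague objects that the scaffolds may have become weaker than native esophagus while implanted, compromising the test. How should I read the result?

I start with what the scaffold has to do: maintain a sealed bridge for three weeks while tissue grows around it. Could it weaken enough to fail at that? Gamma irradiation can alter the polymer, and fine fibers expose a large surface to inflammatory oxidants. However, polycarbonate polyurethane is relatively resistant to hydrolysis and oxidation, with substantial degradation generally taking months to years. I would expect only modest change after a week in culture and three in the animal.

I also don't see native esophageal strength as the relevant threshold. The stent holds the lumen open, and the developing tissue progressively shares the load. To compromise the test, weakening would have to cause tearing, suture pullout, leakage or collapse. Retrieval in one piece doesn't prove unchanged strength, but together with a continuous tissue tube it argues strongly against consequential failure. Nor could a weaker scaffold create a false appearance of epithelium two months after its removal.

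I would therefore read the result as successful regrowth of a continuous, epithelialized conduit with this temporary stented implant, and the objection doesn't undermine it. Tensile testing the retrieved scaffolds would answer the colleague's materials question, while organized muscle and peristalsis would be separate claims needing their own evidence.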